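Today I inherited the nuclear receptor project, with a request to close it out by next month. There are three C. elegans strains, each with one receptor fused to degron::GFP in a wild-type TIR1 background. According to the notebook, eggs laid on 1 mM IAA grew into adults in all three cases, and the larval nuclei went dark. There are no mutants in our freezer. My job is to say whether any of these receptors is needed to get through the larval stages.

One tagged protein can give different phenotypes on IAA and K-NAA, sometimes as different as arrest and no arrest. Dark nuclei will not reveal which auxin has the greater effect, and I cannot assume IAA always wins. These three negatives are therefore provisional. I'll pour separate 4 mM batches of each auxin, with matched ethanol plates for IAA and plain plates for K-NAA. All three strains and their TIR1-only parent go on everything. I'll sign off a negative only where both auxins deplete the receptor and leave development normal.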